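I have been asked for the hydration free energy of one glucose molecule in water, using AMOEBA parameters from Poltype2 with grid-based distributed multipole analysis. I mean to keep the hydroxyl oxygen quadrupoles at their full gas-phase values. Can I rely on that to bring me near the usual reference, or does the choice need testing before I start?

Yes, I can rely on it for this workflow. Full quadrupoles put glucose about 1 kcal/mol from the usual −25.5 kcal/mol, whereas the default factor of 0.7 leaves it some 4–5 kcal/mol short. I just need my file to contain the unscaled values.

I will name my reference, since another derivation gives about −18 and would favour scaling. Full quadrupoles also worsen diffusion in concentrated solutions, so work above 0.5 mol/kg would call for a comparison with measured diffusion. My box holds one glucose, so I am using 1.0.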